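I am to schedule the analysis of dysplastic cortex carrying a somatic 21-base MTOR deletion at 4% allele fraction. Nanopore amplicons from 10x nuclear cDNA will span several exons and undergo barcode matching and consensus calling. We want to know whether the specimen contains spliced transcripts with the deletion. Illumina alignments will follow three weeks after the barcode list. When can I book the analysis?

Nanopore accuracy is the obvious worry, but scattered base errors won't repeatedly produce this exact long deletion.

I am also looking for rare positives among many negatives, where a little misassignment can inflate the count. Barcode-only genotyping can label too many nuclei mutant, perhaps through chimeras or tag errors. That is why naming carrier cell types requires molecules confirmed in the Illumina data.

For that to mislead me, though, my answer would have to depend on which nuclei, or how many, own the transcripts. I am asking only whether they exist in the specimen. A spliced deletion transcript with the wrong tag still came from this tissue. I'll book the usual analysis for when the amplicons and barcode list arrive.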